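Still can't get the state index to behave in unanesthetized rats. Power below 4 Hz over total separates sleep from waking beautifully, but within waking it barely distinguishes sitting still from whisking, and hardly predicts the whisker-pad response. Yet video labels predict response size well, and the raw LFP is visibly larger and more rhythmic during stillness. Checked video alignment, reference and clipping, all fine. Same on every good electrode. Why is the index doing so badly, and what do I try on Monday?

Most likely your cutoff is too low. Sleep is dominated by power below 4 Hz, but stillness and whisking can differ up to about 20 Hz, including a 7 to 12 Hz rhythm common in quiet rats. That activity lands only in your denominator, so a strongly synchronized trace can score as desynchronized. The ratio also discards the amplitude difference you can see.

On Monday, use your existing recordings:

1. Plot absolute spectra for stillness and whisking, excluding sleep. Extra stillness power above 4 Hz implicates the band, a roughly parallel shift implicates normalization, and extra power below 2 Hz during whisking suggests movement artifact.
2. Tune the numerator over a 1 to 50 Hz denominator, trying several lower limits from 1 Hz and upper limits from 5 to at least 40 Hz. Choose per recording by cross-validated response prediction within training trials. Roughly 1 to 27 Hz is a starting point for mice, but rats may differ.
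3. Try log absolute power in the band that separates the states, and z-score it within each electrode and session. Compare that with its ratio to 30 to 80 Hz power, excluding mains.
4. Compare the last 0.5 to 1 second before the stimulus with two seconds, retuning for each, since longer windows blur brief whisking bouts. Cut the segment before filtering so the response cannot leak in.
5. Test on held-out trials and sessions against the old index and video labels. Mark large 7 to 12 Hz bursts separately, because they can accompany whisker twitching and have distinct responses.

If no LFP measure matches the video, use whisker-pad motion energy or EMG as your waking index, and keep the old ratio for detecting sleep.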